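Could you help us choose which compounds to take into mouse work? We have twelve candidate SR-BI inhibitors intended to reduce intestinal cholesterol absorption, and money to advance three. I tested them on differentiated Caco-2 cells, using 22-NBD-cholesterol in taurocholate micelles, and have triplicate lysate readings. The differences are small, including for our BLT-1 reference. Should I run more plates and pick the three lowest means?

Hold off on ranking, because those means may mostly reflect noise. Your probe can miss SR-BI inhibition altogether in this system. BLT-1 tends to leave it at control level while taking away well over half of 21-methylpyrenyl-cholesterol uptake, and more plates won't repair that.

1. Buy the pyrene probe. Give it at 5 µM for three hours in lipid mixtures with 2 versus 5 mM taurocholate, and look for much greater uptake at 5 mM.
2. Run both probes against 10 µM BLT-1. You want pyrene to fall while NBD holds. If both fall, see whether that persists without SR-BI. If neither moves, check your stock and receptor expression.
3. Set replication from the responding probe's effect and scatter, retest all twelve compounds, and rank on that readout.

Don't reject a candidate just because it also lowers NBD. That signal can drop with high-dose ezetimibe in Caco-2 cells or with SR-BI knockout in mouse macrophages. Experience differs from lab to lab, so try carriers, ezetimibe and SR-BI or NPC1L1 knockdown before trusting it as a passive counterscreen.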